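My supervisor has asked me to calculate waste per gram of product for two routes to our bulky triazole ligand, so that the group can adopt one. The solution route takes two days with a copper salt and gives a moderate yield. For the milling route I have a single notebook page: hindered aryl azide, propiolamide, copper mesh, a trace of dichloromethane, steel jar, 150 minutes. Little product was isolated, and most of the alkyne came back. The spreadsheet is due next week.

Product mass is my denominator, so a yield that is severalfold too low makes the waste figure severalfold too high. That could easily be true of this page. The run was brief, and there is no sodium ascorbate in it. Leaving out a reductant looks logical for copper metal, which needs oxidizing to Cu(I), but ascorbate can make mesh much more productive with hindered partners, especially over 6–8 h. Why it helps is unsettled, and the evidence is slim, so I need my own measurement before doing any arithmetic.

1. I will review how the azide responds to heat and impact, and remove residual sodium azide before it can meet copper or dichloromethane and form explosives.
2. I will take the mesh through 1 M HCl, water and acetone rinses, let it dry, and cut 5 mm squares.
3. I will load two 1.5 mL steel jars, each with five 3 mm balls, 0.025 mmol of alkyne, 1.5 equivalents of azide and eight times the alkyne's weight in mesh. Only one gets 1.0 equivalent of sodium ascorbate.
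4. I will wet each charge with dichloromethane at 0.23 µL per milligram of solids, counting the mesh.
5. I will mill at 30 Hz and follow conversion by internal-standard NMR at 3, 6 and 8 h, extending the run until it levels off. I will note any etching as a rough indication of active copper.
6. I will transfer the contents with dichloromethane, wash with 1 M HCl, water and brine, chromatograph, and weigh the product.

Then waste per gram is (total input mass − product mass) / product mass, counting ascorbate, copper and workup materials wherever they are used. I will flag that the mesh loading is unoptimized and that my figure applies only at this scale. Before we adopt milling, we would need gradual scale-up in a larger, shielded jar with a fresh time course.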